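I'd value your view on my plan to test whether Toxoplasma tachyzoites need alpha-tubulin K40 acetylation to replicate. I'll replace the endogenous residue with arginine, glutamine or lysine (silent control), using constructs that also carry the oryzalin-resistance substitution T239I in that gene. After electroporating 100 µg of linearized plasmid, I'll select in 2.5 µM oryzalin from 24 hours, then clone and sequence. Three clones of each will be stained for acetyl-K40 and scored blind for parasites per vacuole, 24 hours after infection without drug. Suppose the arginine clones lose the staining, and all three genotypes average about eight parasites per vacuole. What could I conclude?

Oryzalin disrupts parasite microtubules, and your selection works because T239I changes the very tubulin you're studying. Resistance substitutions can weaken drug binding, but they can also alter microtubule stability. K40 acetylation is itself linked to microtubule resilience, so I have to wonder whether T239I could stand in for it.

Does the lysine control cover that? It matches the background, but if T239I compensates for lost acetylation, the lysine and arginine clones would grow alike, just as they would if acetylation never mattered. Removing the drug doesn't help, because the substitution stays.

So eight parasites per vacuole, or three divisions in 24 hours, would show that tachyzoites carrying T239I replicate at about the normal rate without detectable K40 acetylation. It wouldn't establish that acetylation is dispensable in otherwise wild-type tubulin. To answer that, I'd make K40R without T239I, using Cas9 editing alongside a silent-edit control. If only the control is recoverable, conditional depletion of the acetyltransferase ATAT would let you watch what happens to division as the mark disappears.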